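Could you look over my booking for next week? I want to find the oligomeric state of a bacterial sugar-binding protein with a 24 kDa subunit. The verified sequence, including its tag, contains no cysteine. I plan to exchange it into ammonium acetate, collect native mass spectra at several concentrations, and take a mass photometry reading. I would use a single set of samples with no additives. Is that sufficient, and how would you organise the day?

Yes, one set will do. A parallel DTT series matters when chains can be joined by disulfides. In E. coli DE3 FabG, for example, a bond requiring Cys167 sustains a hexamer that passes for a tetramer on size exclusion, and reduction changes the assembly. Your verified construct has no cysteine, so it cannot make such a bond. Skip both the DTT series and the paired reducing and nonreducing gel.

Start by exchanging the protein into ammonium acetate and remeasuring its concentration. Prepare 0.15, 1, 5, 15 and 40 µM samples, and acquire spectra with gentle source settings. Assign the charge series, then divide each mass by the exact subunit mass.

Read one dilution after a minute, after 30 minutes and the next morning, since noncovalent assemblies can shift with time as well as concentration. Take the mass photometry reading near 100 nM. It should see a 48 kDa dimer, but use the spectra for the 24 kDa monomer, which is below its range.

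Go ahead with the booking, and report each species with its buffer and concentration.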